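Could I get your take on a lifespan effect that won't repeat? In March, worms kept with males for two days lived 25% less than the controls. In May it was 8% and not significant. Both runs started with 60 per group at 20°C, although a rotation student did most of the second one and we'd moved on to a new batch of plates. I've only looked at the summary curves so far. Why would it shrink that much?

My best bet is a real but moderate effect that March overestimated and May underestimated. With 60 per group before censoring, each estimate can easily be off by ten percentage points, so a true effect near 15% could give both. Test the run by treatment interaction in a Cox model before concluding that they disagree.

Then get out the raw sheets and see which arm moved.

- If the mated worms lived longer in May, suspect weaker mating. Compare male age, numbers and how many remained after two days. Use two or three young males per animal on a small lawn, and confirm mating by male progeny.
- If censoring differed, the student may have excluded early deaths that you counted, especially bagged or ruptured worms. Even brief mating keeps embryos coming as the egg-laying system ages, so bagging can take about half that arm. This varies between labs, so count yours. Reanalyze both runs with these losses censored, then counted as deaths, and score a few plates together.
- If the controls died earlier, suspect rough picking or dry or contaminated plates. Match transfer schedules, and compare people or batches side by side if it recurs.

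I'd repeat with 120 to 150 per group (double the mated arm if half bagged), one plate batch, written censoring rules and plates coded once the males are gone. Replace missing males after the first day, since they readily crawl off. Two more runs, analyzed with these and stratified by run, should settle the size of the effect.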